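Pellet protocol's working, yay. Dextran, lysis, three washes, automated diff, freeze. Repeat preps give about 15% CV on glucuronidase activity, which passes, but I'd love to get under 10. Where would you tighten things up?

I'd start with the step between counting and freezing, because cells lost there or PBS left on the pellet go straight into your result. Count the final suspension in duplicate, mix just before dispensing a fixed cell number per tube, and spin those aliquots at about 1,000 g for five minutes. Remove the last liquid with a fine tip, then snap freeze.

Next comes extraction. Glucuronidase sits inside granules, so incomplete lysis gives variable recovery. Use a fixed volume per million cells of 0.1 to 0.2% Triton X-100, with the same mixing and 15 to 30 minutes on ice.

After that, time the dextran settling and red cell lysis strictly, and keep the delay from the draw constant. Cold washes in calcium-free PBS at about 300 g help limit degranulation, which costs you glucuronidase, so try two washes instead of three. Check whether activity tracks the cell mix, too. If your analyser classifies by peroxidase, like the ADVIA 120, keep its baso channel total count but get the diff from a cytospin or flow, since isolated neutrophils lose peroxidase and some read as monocytes. If you normalise to protein, try recalculating per cell, since leftover haemoglobin adds noise.

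To find where the gain is, make four preps from one draw, freeze three pellets from each, and assay every lysate in triplicate on one plate. Scatter between wells points to the assay, between sister pellets to aliquoting or extraction, and between preps to the isolation. If nothing dominates, averaging two independent preps brings 15% down to about 11%, and three to about 9%.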